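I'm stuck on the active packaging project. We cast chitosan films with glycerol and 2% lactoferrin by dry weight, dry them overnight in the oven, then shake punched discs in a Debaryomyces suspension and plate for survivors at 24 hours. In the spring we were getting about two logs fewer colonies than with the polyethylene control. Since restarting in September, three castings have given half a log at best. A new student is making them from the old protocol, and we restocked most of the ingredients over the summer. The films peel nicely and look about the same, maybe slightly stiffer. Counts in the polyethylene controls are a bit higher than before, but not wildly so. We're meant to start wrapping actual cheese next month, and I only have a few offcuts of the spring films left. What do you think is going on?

My best bet is that the chitosan has changed, through restocking or harder drying. It probably supplies much of the activity, and either could explain the stiffness. In order, I'd check:

1. New chitosan. Deacetylation and molecular weight vary between lots. Compare certificates and reorder to the spring specification.
2. Drying or preparation. Extra heat drives off acetic acid, if that's your solvent, leaving chitosan less soluble and active. Watch a casting, checking acid, glycerol and any neutralising rinse. Dry at a measured 35 to 40 °C and condition for 48 hours at about 50% humidity.
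3. New lactoferrin. Iron saturation and active fragment content vary, and a purer grade can be much weaker even with similar iron on its certificate. Try the old lot, or reorder the spring grade.
4. A heavier inoculum. This can overwhelm the discs, so match spring's starting count, culture age and medium pH.

First, test a few spring discs against September ones in one suspension, scaling down discs and volume together, and measure the final pH. If spring still gives two logs, the films are responsible. If both fail, check the assay, though the offcuts may have aged.

Meanwhile, cast old and new chitosan with and without lactoferrin, drying half of each in the oven and half at room temperature. If no old stock remains, try a low molecular weight chitosan that is at least 85% deacetylated.

Put the best film on cheese early, since salt and protein can blunt its activity.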